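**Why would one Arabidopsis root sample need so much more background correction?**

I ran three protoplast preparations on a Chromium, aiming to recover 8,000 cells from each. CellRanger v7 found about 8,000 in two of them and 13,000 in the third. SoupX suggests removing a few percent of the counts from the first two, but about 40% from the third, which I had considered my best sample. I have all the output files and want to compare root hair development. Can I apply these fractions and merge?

Most droplets in a run contain no intact protoplast, but they still capture RNA spilled into the suspension. CellRanger sometimes accepts thousands of these, along with broken cells. SoupX then finds marker transcripts where they do not belong, at nearly the proportions found in the background. That is the likely reason surplus calls can push its estimate several times too high. Applying such a fraction would take real transcripts from your healthy protoplasts, so investigate those extra 5,000 calls before merging.

Start by plotting log UMIs per called barcode as a histogram for each sample. If the third has a distinct low hump, rerun `cellranger count` on it with `--force-cells=9600`, which is your target plus 20%. Expect most of the benefit from this change. You cannot substitute `--expect-cells`, since it is only a hint. The other two can keep their calls if they show no suspect hump.

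Now plot again. You want a smaller hump that is still visible. If it has gone, you may have cut into good cells, so try about 11,000.

Next, put a UMI cutoff in that sample's own valley and do a rough clustering. Junk below the cutoff often forms a cluster between related cell types on the UMAP. Drop those barcodes unless they have distinctive markers, as real RNA-poor cells would. Capping can hurt if such cells fill the hump, or if your protoplast count was shaky.

Finally, recluster and pass the surviving counts, their labels and the entire raw matrix to SoupX. Read the `autoEstCont` result before calling `adjustCounts`, and revisit the calls if it remains far above the usual 0–10%. This advice rests on one animal tissue where true contamination was unknown, so check that your estimate holds steady at several nearby caps.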